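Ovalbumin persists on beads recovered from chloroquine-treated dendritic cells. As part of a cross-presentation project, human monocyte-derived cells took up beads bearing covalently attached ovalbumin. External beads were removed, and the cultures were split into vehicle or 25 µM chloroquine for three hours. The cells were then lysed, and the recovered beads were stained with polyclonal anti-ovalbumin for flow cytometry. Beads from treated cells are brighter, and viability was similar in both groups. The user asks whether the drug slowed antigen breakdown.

The signal comes from protein remaining on the beads, with no T cell recognition involved. Chloroquine complicates presentation assays because it can lower surface MHC-I while a generous dose of minimal peptide still gives a normal response. Surface MHC-I contributes nothing to antibody staining of a recovered bead, so that concern does not apply. The straightforward explanation is appropriate: chloroquine raises phagosomal pH and slows proteolysis.

Complete the standard analysis.

1. Gate on single beads by scatter, using the same gate and detector settings for every sample. Clumps carry more protein and would exaggerate the amount remaining.
2. Take the median fluorescence of each sample and subtract that of identically stained beads without ovalbumin. This removes bead autofluorescence and nonspecific antibody binding.
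3. Divide the corrected three-hour value by the corrected value for beads recovered at the start of the chase. This estimates the fraction of detectable antigen remaining. If no starting sample was saved, report the drug-to-vehicle ratio as relative retention.
4. Compare treatments within each donor, and summarize those paired comparisons. Uptake occurred before the cultures were split, so both groups began with equivalent cargo.
5. Report that chloroquine slowed the loss of bead-bound ovalbumin, consistent with degradation that depends on an acidic compartment. State the dose, chase time and activation state alongside the result.

Neither HLA staining nor a peptide titration is required to support this conclusion, and the experiment does not need repeating on their account.

The finding concerns antigen breakdown. If the project later uses T cells to assign a presentation route, measure the restricting MHC-I allele after each drug at that stage. Those experiments should also treat cultures with and without a simultaneous TLR4 agonist separately, since stimulation can bring the proteasome into play. The present degradation result can be reported as it stands.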